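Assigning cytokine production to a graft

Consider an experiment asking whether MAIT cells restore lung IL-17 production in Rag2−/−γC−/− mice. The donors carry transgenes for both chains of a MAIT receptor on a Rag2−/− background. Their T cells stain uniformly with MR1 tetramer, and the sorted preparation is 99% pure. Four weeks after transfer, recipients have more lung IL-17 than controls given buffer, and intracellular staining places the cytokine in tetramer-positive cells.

The donors lack Rag2, so they cannot rearrange their own receptor genes. Every T cell they make bears the transgenic MAIT receptor, and the impurities in the sort cannot include a conventional T cell repertoire.

With wild-type donors, matters are different. Rare conventional T cells pass through the sort and multiply over weeks in an empty host. A brief course of anti-CD4 and anti-CD8 soon after transfer is then useful, because it clears those cells with little lasting change to MAIT frequency or subset balance, even though many MAIT cells express the targets. In the present experiment, there are no conventional T cells for it to clear.

The ordinary analysis therefore applies. Gate live CD45+ CD3+ tetramer+ cells, count them per lung, and determine how many contain IL-17. Compare total cytokine between recipients and controls, treating each mouse as one replicate. The findings support the conclusion that the transferred MAIT cells supply IL-17. As with any receptor-transgenic model, that conclusion concerns cells bearing this particular receptor.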